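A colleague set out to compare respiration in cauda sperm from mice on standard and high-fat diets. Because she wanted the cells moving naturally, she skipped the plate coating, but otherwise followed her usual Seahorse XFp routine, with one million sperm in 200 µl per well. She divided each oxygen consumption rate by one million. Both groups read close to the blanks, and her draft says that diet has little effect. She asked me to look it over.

These readings cannot settle the question. The instrument measures just 2 µl, which held about 10,000 of her sperm. She should repeat with about eight million per 200 µl well, still uncoated. Mixing replenishes oxygen between readings at that density, as she can confirm in the raw traces for her strain. Afterward, she should mix each well, count a sample and calculate rate per sperm = measured rate / (sperm per µl × 2 µl). With evenly suspended cells, dividing by the whole load understates the rate about 100-fold.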